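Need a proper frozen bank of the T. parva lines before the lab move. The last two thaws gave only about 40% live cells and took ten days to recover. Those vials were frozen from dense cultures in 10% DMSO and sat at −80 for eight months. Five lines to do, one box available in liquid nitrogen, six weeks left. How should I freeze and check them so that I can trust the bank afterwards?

Freeze log-phase cells and move them promptly into nitrogen. Dense cultures and months at −80 probably explain your poor recovery.

1. This week, test for mycoplasma and confirm schizonts. Split the day before freezing, aiming for over 90% viability.
2. By week two, freeze 12 vials per line across two dates, each with 5 million cells in 1 ml cold 90% FBS, 10% DMSO.
3. Cool at 1 °C per minute to −80 and transfer to nitrogen next day.
4. A week later, thaw one vial per batch rapidly at 37 °C and wash. Look for roughly 80% viability, growth within three or four days and schizonts on Giemsa.
5. Refreeze any failures by week five.

Keep cultures going until their batches pass, and leave duplicates with another lab.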